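Electrostatically assembled nanoparticles that are the right size after labeling are not necessarily the right size after cleanup. Indium-labeled siRNA/polycation/iron oxide complexes of about 100 nm come off a PD-10 desalting column in phosphate-buffered saline (PBS) with a second, micron-scale population. Resin contact and weak charge repulsion in PBS are possible reasons, although the labeled complexes may instead aggregate with time or dilution, even without a column. Either way, a size measured before desalting does not describe what you inject, and high radiochemical purity says nothing about aggregation. Injecting the pool directly risks lodging aggregates in lung capillaries.

1. Filter the pooled fractions through a sterile 0.22 µm membrane, for which PVDF is a workable material. It is tempting to skip this to spare fragile complexes, but filtration removes the large population and leaves a single one near 80 nm, with about 80% recovery across the filter.

2. Calculate the dose from the filtrate's measured concentration. Labeling, desalting and filtration together can leave it roughly twentyfold less concentrated than the stock, depending on your volumes and the fractions pooled. One workable way is to read the dye-labeled carrier's fluorescence against a calibration curve of the same particles. This gives siRNA content only indirectly and would miss selective loss of cargo. The injection volume is the dose per kilogram multiplied by body mass and divided by the filtrate concentration. Confirm that this volume is permitted and carries enough radioactivity.

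3. For a different formulation, split a batch labeled with nonradioactive metal, desalting one part and keeping the other in labeling buffer. Compare them, both unfiltered, by dynamic light scattering at matched concentration and elapsed time. A large-particle peak only in the desalted part means that your desalting step creates aggregates, whether through the resin or the buffer.

This behavior is known for one PEG-coated iron oxide platform labeled with nonradioactive indium, the chemical stand-in for indium-111. It isn't established for other metals or other electrostatic particles, including those without a solid core, but do not assume that they pass through desalting unchanged. Whether filtration changes lung uptake or gene silencing isn't established either. Desalting alone is adequate for size when the final pool shows no large population, and filtration is unsuitable when the main population approaches the pore size, because the membrane can remove much of the product. For complexes like these that are well below the pore size, expect aggregates after desalting, filter the pool, and calculate the dose from the filtrate.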